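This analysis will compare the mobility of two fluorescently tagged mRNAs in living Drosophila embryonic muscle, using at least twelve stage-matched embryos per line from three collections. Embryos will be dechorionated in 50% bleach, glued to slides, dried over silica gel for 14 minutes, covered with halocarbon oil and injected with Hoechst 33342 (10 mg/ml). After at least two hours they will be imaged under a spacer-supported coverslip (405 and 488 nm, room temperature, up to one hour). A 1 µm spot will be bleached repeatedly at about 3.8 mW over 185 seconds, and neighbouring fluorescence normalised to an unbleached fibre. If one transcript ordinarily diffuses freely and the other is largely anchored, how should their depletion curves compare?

Let's start with what the two lines share. Both undergo drying, injection and illumination, but injury would not necessarily cancel, since dying muscle could release an anchored transcript or immobilise a free one. That would take widespread damage, however. Controlled drying and halocarbon oil are routine for live embryos, the spacer prevents crushing, and the intense light is confined to a small spot. We can exclude leaking embryos or hypercontracted fibres, and should not expect injury to dominate.

Next we ask how the measured region differs from the reference fibre. Both experience imaging bleaching, which largely divides out, but only the measured region receives stray light from the bleach spot. This causes some loss even for anchored RNA, mainly within a micrometre or two. With a rough diffusion coefficient of 0.1 to 1 µm² per second, free RNA travels about 6 to 20 µm in 185 seconds, well beyond that halo. We should measure at matched distances a few micrometres away, in similarly sized fibres.

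We therefore expect the freely diffusing transcript to deplete faster and further, with loss spreading along the fibre. The anchored transcript should stay much nearer its starting value, with a shallow decline reflecting any mobile fluorescence.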